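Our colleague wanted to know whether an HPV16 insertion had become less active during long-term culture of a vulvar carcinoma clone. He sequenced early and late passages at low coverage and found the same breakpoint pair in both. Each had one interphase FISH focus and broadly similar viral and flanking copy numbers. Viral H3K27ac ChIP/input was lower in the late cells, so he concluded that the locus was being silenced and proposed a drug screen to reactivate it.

The ChIP ratio comes from viral sequence, which every HPV copy shares wherever it sits. His conclusion assumes that all copies occupy the mapped array, and none of his checks establishes that. A tandem block of pure virus has only two host junctions to detect, can blend into the same focus and can leave depth estimates roughly matched. If such a block were silent and expanded in culture, enrichment would fall with no change at his locus.

Before screening, he should apportion the copies at both passages. On a Southern blot cut once within HPV and probed for virus, the junction bands' share of the signal, multiplied by total copies, estimates the alternating virus-host repeats. A 7.9 kb band indicates tandem copies or episomes, which a noncutting digest distinguishes. He should confirm with viral and flanking probes on combed fibers, scoring virus-only fibers too.

He should then reassess acetylation using junction-spanning fragments and flanking DNA, and compare fusion RNA with total E6/E7. The screen makes sense if those local measures support silencing.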